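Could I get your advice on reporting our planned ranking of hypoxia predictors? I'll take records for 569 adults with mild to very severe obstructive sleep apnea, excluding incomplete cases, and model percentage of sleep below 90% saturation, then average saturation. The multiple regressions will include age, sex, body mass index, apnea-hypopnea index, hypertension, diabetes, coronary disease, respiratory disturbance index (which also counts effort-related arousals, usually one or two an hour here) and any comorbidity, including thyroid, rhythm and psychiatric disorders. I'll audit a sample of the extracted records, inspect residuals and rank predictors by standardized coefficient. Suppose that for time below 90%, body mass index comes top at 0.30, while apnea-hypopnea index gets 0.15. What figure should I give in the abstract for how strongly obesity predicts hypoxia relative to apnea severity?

It's tempting to say twice as strong, but your respiratory disturbance index is just the apnea-hypopnea index plus one or two events an hour, while patients differ by tens. You've entered apnea severity twice, with a correlation probably above 0.99. The model can split its effect almost arbitrarily between them, inflating their standard errors roughly tenfold or more, and 569 patients won't rescue that. So 0.15 doesn't measure apnea's contribution, which could exceed obesity's.

Don't give a ratio from this model. Drop the respiratory disturbance index, refit both outcomes, and report the new standardized coefficients for body mass index and apnea-hypopnea index with confidence intervals, ranking them only if their difference supports it.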